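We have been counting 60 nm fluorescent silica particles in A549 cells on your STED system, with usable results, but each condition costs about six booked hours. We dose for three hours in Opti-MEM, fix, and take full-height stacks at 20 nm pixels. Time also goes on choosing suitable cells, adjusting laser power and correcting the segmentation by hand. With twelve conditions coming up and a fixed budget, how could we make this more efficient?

First, try dosing in complete medium with 10 percent serum. In serum-free media such as plain Opti-MEM, silica can form micrometre-sized clumps on cells even when light scattering shows good dispersion. These saturate the detector and resist segmentation, which may explain your time spent on cell choice, laser power and corrections. Image one coverslip in each medium and compare surface clumps. If serum helps, use it for all twelve conditions, but expect uptake to differ from your earlier counts. If you need serum-free exposure, try a lower dose.

To cut scan time, measure all twelve conditions in confocal mode and use STED only for calibration. Going from 20 nm to 80 nm pixels means sixteen times fewer pixels per plane. Divide each spot's background-corrected integrated intensity by the median for single particles to estimate how many it contains.

Test this on five to ten cells spanning low and high uptake, taking the confocal stack before STED because of bleaching. If the counts agree within about 15 to 20 percent, with no drift at high loading, continue with one or two STED checks per condition. Dense endosomes can defeat STED counting too, so compare resolvable clusters first.

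If you need STED throughout, try 30 nm pixels, which more than halves the scan time, and crop the field and stack tightly to each cell. Downsampling your existing data will show whether the counts are likely to survive. Alternatively, use STED only on spots too bright to be single particles. Keep the full cell height, since particles are unevenly distributed.

Choose cells from a quick tile scan of the membrane or nuclear channel, using a fixed rule such as every fifth intact interphase cell, and queue the positions to run automatically. This also reduces selection bias. Once clumping is controlled, set laser power so that the brightest sample does not saturate and single particles remain detectable, then lock it, as intensity calibration requires constant settings. Check a slide of sparse particles at each session.

Move segmentation off the booked system, and use your corrected masks to train Cellpose for cell outlines or ilastik for particles. Batch process everything and correct only clear failures.

Before booking, use your existing variance to decide how many cells you need. Around 15 to 20 in each of three independent experiments usually beats many from one. If some conditions only need ranking, use flow cytometry for those, remembering that it includes surface-bound particles.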